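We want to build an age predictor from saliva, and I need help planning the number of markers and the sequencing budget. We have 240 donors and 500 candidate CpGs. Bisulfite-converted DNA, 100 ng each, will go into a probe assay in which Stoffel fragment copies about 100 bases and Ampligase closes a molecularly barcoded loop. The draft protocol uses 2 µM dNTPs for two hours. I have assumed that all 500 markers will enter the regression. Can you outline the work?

Settle the capture before budgeting, because reads without inserts tell your model nothing. Micromolar dNTPs look reasonable from polymerase kinetics, yet can leave mostly empty or chimeric circles in this assay.

First, switch your starting condition to 5–50 nM with 16 hours of filling at 50 °C. Support for this is limited, and other groups do well with more, so test it on spare saliva DNA. Cross 5, 50 and 500 nM with 50 and 53 °C using the complete panel.

Next, sequence those libraries, since concentration cannot distinguish useful circles from empty ones. From the conditions with high insert fractions, select the one with the broadest target coverage. Estimate total reads as required insert reads divided by insert fraction, allowing extra for duplicates and uneven capture.

Then plan the regression around roughly 250 markers, as about half an unbalanced panel may miss 20 reads. Move essential markers to multiplex amplicons.

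Finally, collapse reads by molecular barcode and check methylation against an independent assay. Train on reliably covered sites and evaluate on held-out donors.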